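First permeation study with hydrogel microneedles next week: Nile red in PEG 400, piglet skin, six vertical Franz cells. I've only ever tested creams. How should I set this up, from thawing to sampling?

Unlike a cream, this system must swell before it delivers, and neat PEG 400 won't swell it, so the needles must stay in the skin to hydrate. A loose weight can let them lift out under liquid, so get rigid open steel grids and spacer rings to clamp into the cells.

Beforehand, check that Nile red dissolves in your receiver. Plain PBS won't do, so start with 1 to 2% polysorbate 80 in PBS. Make standards in that medium, because fluorescence depends strongly on solvent, and read near 550 nm excitation and 630 nm emission.

Thaw the skin overnight in the fridge, clip the hair, dermatome to about 350 µm, and equilibrate in PBS for 30 minutes. Discard damaged pieces and record thickness. Blot dry and attach beneath the spacer, which gives swelling room. Try 0.5 mm, piloting it against your backing thickness. On dental wax, press each array in for 30 seconds at about 30 N. Confirm insertion on a spare piece with methylene blue.

Lay the grid over spacer and array, add the donor chamber, and clamp over degassed receiver. Remove bubbles, stir at about 600 rpm, and keep the skin at 32 °C. Add 1 mL of dye at around 0.5 mg/mL over the grid, then cover with Parafilm and foil.

Run three cells with needles and three without. Take 200 µL at 0, 0.25, 1, 2, 4, 6, 8 and 24 hours, replacing it and correcting for dilution. Finally, check that the needles are swollen and embedded, then extract skin and arrays separately in methanol, as much of the dye may never reach the receiver.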